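One fucose sugar helps a variant of the blood protein alpha-1-antitrypsin capture the enzyme elastase. Trim the tips from its sugar chains to simplify a mass spectrum, and the advantage disappears although the fucose remains, probably because it works by positioning those tips.

Similarly, a protein fragment with two binding motifs can lose much of the weaker motif's grip after being unfolded during purification, possibly because the structure aligning them never returns. Both preparations keep the interesting part but lose its support.

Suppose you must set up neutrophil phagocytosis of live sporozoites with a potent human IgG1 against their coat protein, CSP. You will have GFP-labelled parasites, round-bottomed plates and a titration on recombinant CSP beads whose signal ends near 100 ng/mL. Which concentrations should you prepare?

Your reference measurement uses a part without its surroundings, which tends to make interactions look weak. Coupled CSP corresponds to the trimmed or unfolded protein, and may lack the native coat's dense arrangement, although this explanation is unproven. Doses copied from it will probably overshoot and hide the dose response. Antibodies needing 1 µg/mL on beads can drive strong sporozoite uptake at 5 ng/mL, so work well below the bead floor.

1. Prepare 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus a no-antibody control.
2. Incubate 10,000 sporozoites per well with antibody for 25 minutes at 37°C.
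3. Add 10,000 neutrophils, centrifuge together and incubate for another 25 minutes.
4. Treat this range as provisional, shifting lower if uptake is high throughout.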